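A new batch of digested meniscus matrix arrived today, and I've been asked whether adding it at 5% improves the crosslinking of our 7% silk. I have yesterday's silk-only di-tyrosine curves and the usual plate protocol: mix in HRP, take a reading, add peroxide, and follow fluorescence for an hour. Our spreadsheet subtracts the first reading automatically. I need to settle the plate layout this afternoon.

That spreadsheet assumes a steady background. With HRP and peroxide, matrix fluorescence can sink for about ten minutes, further with more peroxide. My first reading would miss that, as would a no-peroxide well.

I'll include 5% matrix alone with both reagents, zero it where its averaged trace bottoms out, and report the drop separately. Silk and blend keep their starting baselines. From that minimum onward, I'll compare the blend with silk plus matrix. They needn't add up, so I won't treat blend minus matrix as silk's share.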